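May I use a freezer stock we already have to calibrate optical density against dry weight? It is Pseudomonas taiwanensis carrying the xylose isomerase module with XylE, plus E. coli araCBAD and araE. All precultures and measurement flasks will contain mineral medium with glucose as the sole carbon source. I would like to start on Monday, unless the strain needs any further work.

The stock is suitable. This genotype runs into trouble on arabinose, where even one copy of araE under its own promoter brings long, erratic lags that araCBAD alone avoids. Not every lab finds the same, so any future arabinose project should compare clones with and without araE and retain it only for a demonstrated benefit. Your cells, however, will see only glucose, on which araE does not impair growth. Rebuilding would add nothing to this calibration. Streak out the existing strain and start on Monday.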